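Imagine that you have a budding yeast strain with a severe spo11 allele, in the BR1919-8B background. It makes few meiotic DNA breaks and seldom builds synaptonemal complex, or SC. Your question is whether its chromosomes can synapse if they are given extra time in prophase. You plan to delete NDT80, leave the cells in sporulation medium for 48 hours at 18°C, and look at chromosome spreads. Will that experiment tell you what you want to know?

Yes, it will. You may remember that this same treatment is a poor way to compare how alleles normally synapse. It takes some severe hypomorphs from occasional, partial SC to at least some SC in nearly all prophase nuclei. People who work with these mutants find that others barely respond, so the gaps between alleles can be distorted.

But listen to the question again. You asked what this mutant can do with extra time. The longer prophase is your intended treatment, and any rescue is the result you are looking for. So you go ahead with the arrest.

First, make a diploid carrying your allele that is homozygous for ndt80Δ. Prepare matching SPO11 and spo11-null strains as controls, and keep the NDT80 version of your mutant as a baseline.

Second, sporulate them all at 18°C. Many spo11 alleles are cold sensitive, so keep that temperature constant.

Third, spread the NDT80 cells at 30 hours, near their SC peak, and the arrested cells at 48 hours. Use a DNA stain to confirm that the arrested cells have not divided.

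Fourth, stain for Zip1 and Red1, and score at least 100 Red1-positive nuclei from each strain. Zero or one Zip1 line means no SC, two or more means partial SC, and lines throughout means full SC. Your wild type should form full SC, and your null should not.

Finally, compare the mutant with its baseline in replicate cultures. A large gain tells you that it can synapse given time, although it doesn't tell you why. A small gain might just mean that fewer nuclei are in early prophase. If nothing changes, this arrest did not rescue your allele.

So run the experiment as you planned it, and report the result as synapsis after 48 hours of arrest at 18°C.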